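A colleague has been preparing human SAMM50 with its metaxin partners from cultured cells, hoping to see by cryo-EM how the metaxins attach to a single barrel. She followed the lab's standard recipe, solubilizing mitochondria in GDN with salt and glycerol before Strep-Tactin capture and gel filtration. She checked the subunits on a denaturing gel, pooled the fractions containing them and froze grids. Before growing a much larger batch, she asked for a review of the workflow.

Most people would scale up unchanged and rely on a narrow column cut and particle classification to clean things up. However, a denaturing gel cannot reveal whether complexes have stuck together. Fungal SAM can form inverted pairs in detergent through exposed barrel strands. Removing such pairs sacrifices material, while refining them risks describing a conformation imposed by the contact.

She should first run her concentrate on blue-native PAGE and examine class averages. Monomeric material needs no change, and a native oligomer should be preserved. If she finds artificial pairs, I recommend the following, with all purification done cold.

1. Identify candidate additives by heating purified protein from 20 to 95 °C at 1 °C per minute, with buffer and water controls. Record both unfolding and aggregation. Start with arginine, although its benefit for the human complex needs testing.
2. Suspend membranes at about 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine. Verify the pH, then add 2% GDN and mix overnight. Having arginine present before the detergent matters most, because it may not separate established pairs.
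3. Clarify the extract and bind it to Strep-Tactin. Wash with 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine.
4. Elute with that buffer plus 2.5 mM desthiobiotin.
5. Gel filter in arginine-free 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN, and concentrate to about 5–6 mg/mL.
6. Run the eluate and concentrate on blue-native PAGE beside equivalents made without additive. This comparison decides the matter, since heat stability does not report oligomeric state.

She should settle on the smallest dose that yields mainly single complexes, verify by SDS-PAGE that the metaxins remain, and still watch for some dimers in her images.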